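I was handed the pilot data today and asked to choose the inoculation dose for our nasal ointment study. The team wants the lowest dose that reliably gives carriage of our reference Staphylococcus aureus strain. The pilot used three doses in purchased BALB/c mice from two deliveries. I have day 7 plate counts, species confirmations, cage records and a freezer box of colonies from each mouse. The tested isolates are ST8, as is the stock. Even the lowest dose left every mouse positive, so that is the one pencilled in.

I should choose the dose from recovery of our actual strain, which means spa typing that freezer box first. Bought mice can bring their own ST8 S. aureus, and seven conserved genes won't distinguish it from ours. If residents kept the inoculum out, a useless dose would look perfect. We would then test the ointment against an unknown strain, or find nothing to treat in the next clean delivery.

First, I'll sequence the spa repeat region from the stock and fourteen random colonies per mouse. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, or about 4% for a one-fifth minority. Where fewer were saved, I'll note the weaker detection.

Second, I'll count different types as other strains. Nobody cultured these mice on arrival, so matches need whole-genome comparison or a validated marker specific to our strain.

Third, I'll rebuild the dose table using the proportion of mice with confirmed inoculum. Each burden becomes total CFU times the matching fraction.

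Fourth, I'll map mismatches onto cages and deliveries, since clusters would suggest prior carriage. I mustn't raise the dose just because it failed in likely carriers. It might work in noncarriers, and if too few informative mice remain, we need another pilot.

Fifth, every future delivery gets nonlethal nasal and fecal cultures before dosing, with isolates saved and carrier cages excluded. Shams from each delivery get their own cages. I'll check that they stay negative and that our assay tells any residents from the stock.

These are reasoned precautions based on limited observations, and our mice may prove to have been clean. For now, I'll tell the team that the pilot shows ST8 carriage of unconfirmed origin and that the dose is undecided.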